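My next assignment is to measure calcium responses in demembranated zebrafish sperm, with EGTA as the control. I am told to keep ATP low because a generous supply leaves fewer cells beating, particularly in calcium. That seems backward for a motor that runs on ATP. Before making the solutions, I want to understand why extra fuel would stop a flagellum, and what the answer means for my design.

The mechanism is unsettled, both for the loss of reactivation and for why calcium aggravates it. Dynein hydrolyzes ATP and is modulated by ADP, so either ATP itself or the ATP-to-ADP ratio could be responsible.

The behavior is clear enough to design around. In these sperm, taking ATP beyond 50 µM raises frequency in EGTA and cuts the fraction that reactivate. At pCa 4 the cut is deeper, and 150–200 µM can end beating altogether, while cells still beat at 50 µM. My fuel intuition covers how fast an active flagellum goes, but misses whether it becomes active.

I do not have to choose between the explanations, because lowering ATP works under either. I do have to judge ATP in calcium as well as EGTA, so my series of 50, 100, 150 and 200 µM will cover both, with counts of beating cells beside the frequencies.

For the comparison itself, I will accept slower flagella and start both conditions at 50 µM ATP with 50 µM ADP.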